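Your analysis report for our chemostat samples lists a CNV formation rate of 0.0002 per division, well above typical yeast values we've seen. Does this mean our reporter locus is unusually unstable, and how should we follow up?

Not necessarily. First check which model produced the rate. With selection near 0.1 per generation, a Wright-Fisher model can fit chemostat sweeps and fitness well yet overestimate the rate roughly three- to fivefold, because the rate absorbs timing errors. A fitted rate could also be inflated by underestimated selection, CNVs present at inoculation, or doublets and large cells scored as amplifications. Still, repeat-rich loci can far exceed typical values, perhaps reaching 0.0001.

Start with the existing data. Check size-normalised fluorescence against one-copy and two-copy controls, then refit with an explicit chemostat model, allowing an initial CNV fraction, and inspect the joint uncertainty in rate and fitness. Alternatively, measure and correct your setup's bias by fitting chemostat simulations with known rates. Confirm copy number in about 20 sorted clones by qPCR or sequencing.

If the estimate holds, compete CNV clones against the ancestor, which validates only fitness. Then run a fluctuation assay under nonselective growth, comparing the same reporter at a control locus. A clear excess would support unusual instability.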